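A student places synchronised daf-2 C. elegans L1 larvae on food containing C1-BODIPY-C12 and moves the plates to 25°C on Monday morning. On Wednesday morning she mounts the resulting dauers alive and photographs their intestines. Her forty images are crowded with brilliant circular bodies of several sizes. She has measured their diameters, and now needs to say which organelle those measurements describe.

The procedure follows from how the image forms.

1. The dye is a fluorescent fatty acid taken in with food. Dauers do not eat, so Wednesday's signal comes from dye acquired during earlier development.

2. That dye can reach both lipid droplets and the lysosome-related gut granules. Schematically, image = droplet signal + granule signal + background. Both organelles are round, so shape cannot separate the terms.

3. The balance depends on stage. Granules are brightest in late non-dauer larvae, whereas droplets account for most bright bodies in newly formed daf-2 dauers. Stockpiling of triglyceride before dauer might explain this, but that mechanism is untested. Borrowing the larval rule would therefore misname most of her objects.

4. To learn which term dominates, remove one. A glo-4 mutation eliminates gut granules, leaving approximately mutant image = droplet signal + background.

5. The comparison holds only if other influences stay alike. She must feed daf-2 and daf-2; glo-4 the same dye from L1 and image both at dauer day 0 with identical settings. Timing matters because droplet size peaks around 32 hours after the shift, well before day 0 at about 48 hours.

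6. Two predictions follow. If the pattern persists, granules contribute little. If the bright bodies disappear, they were probably granules, and she must size droplets in fixed animals.

7. Excluding one organelle does not prove the other. For positive evidence, fixed BODIPY or Oil Red O should reproduce the pattern, or CGI-58::GFP should outline bodies labelled with the red version of the dye.

With those checks satisfied, she can write "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers fed dye from L1". The comparison is qualitative, so it justifies saying that most bodies are droplets, without a percentage. Because step 3 depends on stage, older dauers would need their own test.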